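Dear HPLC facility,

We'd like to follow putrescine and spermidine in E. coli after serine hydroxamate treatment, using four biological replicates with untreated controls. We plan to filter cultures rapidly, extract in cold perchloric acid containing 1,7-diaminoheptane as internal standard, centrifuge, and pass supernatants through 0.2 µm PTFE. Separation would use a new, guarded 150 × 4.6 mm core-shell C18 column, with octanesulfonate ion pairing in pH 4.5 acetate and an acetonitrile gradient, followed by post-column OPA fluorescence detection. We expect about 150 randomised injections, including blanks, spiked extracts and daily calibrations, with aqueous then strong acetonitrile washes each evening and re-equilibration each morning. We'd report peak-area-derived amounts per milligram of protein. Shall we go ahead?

Thank you for the detailed plan. Starting at harvest, rapid filtration limits the time for polyamines to leak or be metabolised, and separates the cells from putrescine in the medium. Cold perchloric acid stops enzymes and releases polyamines bound to RNA and ribosomes, so little should remain with the precipitate. Diaminoheptane and the spiked extracts should reveal appreciable losses during subsequent handling, and PTFE has little tendency to bind these small cations.

Stressed cells can export putrescine or convert spermidine into acetyl or glutathionyl derivatives. Those would fall outside your two peaks, but the resulting decrease would be a real change in the cellular parent compounds, which is what you are measuring. It would mislead only if read as proof of reduced synthesis. Protein is a reasonable denominator, since serine hydroxamate halts translation without removing much existing protein.

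Serine hydroxamate and amino acids can react with OPA, but should elute well before the more highly charged polyamines under ion pairing. Both analytes have primary amines, and post-column reaction gives the unstable fluorescent products a short, fixed time to reach the detector. Calibration accounts for their different responses.

On the column, small injections of acidic extract should be tolerated with a pH 4.5 buffer and a guard. The evening wash will strip some octanesulfonate, which could shift retention, but morning re-equilibration and daily calibration address that, and randomisation keeps residual drift from tracking treatment. Washing with the aqueous phase first also avoids precipitating salts in strong acetonitrile. About 150 filtered injections is a modest load for a new column.

Please go ahead as planned. I am fairly confident that the risk of a misleading result is low for cellular putrescine and spermidine per milligram of protein, and your existing controls cover the most plausible analytical failures.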